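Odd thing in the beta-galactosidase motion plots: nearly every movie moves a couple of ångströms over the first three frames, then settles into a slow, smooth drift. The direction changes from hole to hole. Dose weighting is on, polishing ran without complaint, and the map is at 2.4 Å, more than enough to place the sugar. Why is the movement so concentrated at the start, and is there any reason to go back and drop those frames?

This is normal beam-induced motion, and there is no reason to drop those frames.

The early burst is generally attributed to stress locked into the ice during vitrification. Once irradiation lets the ice flow, that stress is released within the first few electrons per square ångström, and the film bends or domes. Each hole has its own stresses and geometry, which explains the changing direction. The slower movement afterwards reflects continuing radiation effects and a little stage drift. A couple of ångströms is modest.

Your processing already handles it. Polishing estimates per-particle trajectories and weights each frame by the signal it retains at each resolution, so blurred early frames contribute less fine detail while still supplying useful contrast for alignment. They also record the least damaged protein, including radiation-sensitive carboxylates around the sugar site, so discarding them is unlikely to gain anything.

If you want to see this, look at the per-frame B-factor plot in the polishing log. You should find poorer values for the first few frames, a peak shortly afterwards, then a steady decline as damage accumulates.

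Should a future project need higher resolution, all-gold grids with small holes reduce the movement, and finer early frames help to track it. For this one, go ahead and build the sugar, checking its ring conformation with Privateer after refinement.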